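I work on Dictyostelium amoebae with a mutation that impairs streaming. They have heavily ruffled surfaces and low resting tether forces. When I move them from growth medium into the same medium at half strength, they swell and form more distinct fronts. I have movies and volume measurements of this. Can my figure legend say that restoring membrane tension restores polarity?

**Best answer:** Those data cannot support that legend. Ruffles can apparently flatten and supply area with no lasting tension increase, even when tension starts low. The improved fronts could reflect altered curvature, shape or osmotic signaling.

Measure tether force on each amoeba before dilution and again when fronts appear, alongside controls given undiluted medium. Square the after-to-before force ratio to get the apparent tension ratio, assuming unchanged bending rigidity. Findings vary between labs, and my caution comes from neutrophil-like cells, so check your amoebae directly. Until then, write that dilution improves polarity.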